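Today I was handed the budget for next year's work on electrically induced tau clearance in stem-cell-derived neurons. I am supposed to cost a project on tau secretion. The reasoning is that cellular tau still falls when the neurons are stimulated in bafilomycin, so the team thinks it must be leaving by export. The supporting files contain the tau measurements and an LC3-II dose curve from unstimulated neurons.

This budget depends on a block nobody checked during stimulation. Current can largely erase bafilomycin's LC3-II signal, so that dose curve cannot exclude autophagy. The evidence is slim, but checking is cheap. Before committing money, I will run sham and stimulated neurons with vehicle or uninterrupted bafilomycin, harvesting right at switch-off so markers cannot reaccumulate. I will express the drug's loading-corrected LC3-II increase under stimulation as a fraction of its increase under sham. If repeats put that well below one, autophagy remains a candidate and keeps a share of the funding.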